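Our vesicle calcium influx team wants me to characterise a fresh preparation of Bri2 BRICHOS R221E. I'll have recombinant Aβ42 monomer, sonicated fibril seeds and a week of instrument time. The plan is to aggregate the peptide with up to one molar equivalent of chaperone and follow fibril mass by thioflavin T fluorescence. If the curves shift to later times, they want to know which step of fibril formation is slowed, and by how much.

The signal here is fibril mass, and the question is about rates. That decides how I treat this job.

I remember the difficulty with this chaperone. In single-vesicle calcium assays, it suppresses the most strongly permeabilising recombinant Aβ42 oligomers even after they have formed. Anyone who takes that lost activity as proof of a secondary origin has gone beyond the data. But I won't be measuring permeabilisation or tracing an oligomer population to its source. Whether an oligomer can still breach a membrane doesn't enter my analysis, and ordinary fibril kinetics can identify the inhibited step.

I'll work through it in the usual order.

1. I'll isolate fresh monomer by size exclusion, measure its concentration and keep it on ice until the plate is ready.
2. I'll set up 2, 3 and 5 µM Aβ42 without chaperone to establish the reference kinetics. At 3 µM, I'll add 0.25, 0.5 and 1 molar equivalent of BRICHOS. Each condition gets replicate wells and the normal dye blanks.
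3. I'll run the same doses with 1.5% seeds, which largely bypass primary nucleation. A heavily seeded set will give me initial slopes that mainly report elongation.
4. I'll read the low-binding plate at constant temperature without shaking until the curves plateau, then subtract baselines and normalise.
5. I'll fit the untreated curves globally with primary nucleation, secondary nucleation and elongation. For the treated curves, I'll let one rate constant vary at a time and compare residuals, allowing more than one to change if the data require it. Unseeded curves constrain products of rate constants, so I'll use the seeded sets to separate them.

Then I'll send the team the fits, name the step or steps that are slowed, and give each affected rate constant relative to the untreated value at every dose.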